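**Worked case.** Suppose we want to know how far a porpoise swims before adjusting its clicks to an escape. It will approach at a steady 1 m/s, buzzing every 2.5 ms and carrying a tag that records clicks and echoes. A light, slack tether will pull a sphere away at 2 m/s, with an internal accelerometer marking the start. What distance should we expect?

One might fear choosing the wrong click, but at this spacing an error of one click costs only 2.5 mm. The larger issue is that instrument and animal detect different things. If the instrument responds to an earlier phase of the event, everything calculated from the elapsed time is inflated.

Here that phase consists of the tether tightening and the sphere pivoting, which leave the echo almost untouched and are probably imperceptible. A lead of 100 ms would add 10 cm, giving 15–25 cm and understating the animal's agility.

To obtain the proper distance, display the tag's echoes as an echogram. The target's range falls and then rises in a V, and timing starts at the apex. For fast escapes, responses follow by about 50–150 ms, so expect **5–15 cm**. Use only trials with a crisp apex, and quote the distance alongside pull strength, which is what the accelerometer should be used to measure.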